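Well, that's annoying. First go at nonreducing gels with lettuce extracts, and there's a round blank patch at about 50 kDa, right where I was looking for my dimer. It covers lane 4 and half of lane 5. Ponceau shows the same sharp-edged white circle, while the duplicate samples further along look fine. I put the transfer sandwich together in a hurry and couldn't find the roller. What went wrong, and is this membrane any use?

That was an air bubble trapped between the gel and membrane. It blocked transfer, which is why Ponceau shows the same sharp circle.

The membrane is still useful. Read the dimer from your intact duplicates, and use the bands outside the patch, but don't score 50 kDa or calculate dimer fractions in lanes 4 and 5. Reprobing won't recover protein that never arrived, so rerun those samples only if the duplicates don't cover them.

Next time, assemble the sandwich submerged in buffer, lower the membrane from one edge and roll each layer with a serological pipette or glass tube. Check the Ponceau before committing antibody.

Rubisco also runs at 50 to 55 kDa, and with some antibodies its background fades on reduction just as a dimer would. If your band traces the big Ponceau band, test an unreduced knockout or Rubisco-depleted extract before calling it a dimer.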